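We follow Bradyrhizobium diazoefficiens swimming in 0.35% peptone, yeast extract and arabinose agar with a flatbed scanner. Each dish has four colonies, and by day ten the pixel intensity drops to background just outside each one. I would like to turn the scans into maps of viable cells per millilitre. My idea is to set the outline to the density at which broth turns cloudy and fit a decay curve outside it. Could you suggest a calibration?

Calibrate against plate counts, including places where the scanner shows only background. Expect roughly 10⁷ CFU/ml in clear agar 4 mm outside the outline and 10⁸ between colonies. Your curve would give about 10⁵ a few millimetres out, potentially 100-fold too low. A thin, hazy layer can hide many cells, and some appear to swim ahead without reaching full density.

1. Scan a dish, then sample at measured distances, working from the outside towards the centre. Include a gap, and use an uninoculated dish as the blank.
2. Disperse 100 µl of agar in 900 µl of sterile diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again.
3. Spot triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, continuing to 10⁻⁸ for cloudy samples.
4. After about five days, divide colonies per drop by (0.02 ml × total dilution, including the first tenfold step).

Wherever intensity matches background, build the map from counts alone. The expected values rest on one strain and do not define the tail's shape, so sample outward until counts reach the detection limit.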